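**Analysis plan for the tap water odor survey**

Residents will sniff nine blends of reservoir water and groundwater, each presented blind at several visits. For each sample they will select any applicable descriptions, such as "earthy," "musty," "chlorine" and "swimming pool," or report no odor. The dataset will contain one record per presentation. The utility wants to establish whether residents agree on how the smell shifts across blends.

The primary outcome will be the between-resident correlation of distances among blends. Direct comparison of descriptions could miss a shared shift that one resident calls "earthy" to "chlorine" and another calls "musty" to "swimming pool." Correcting for baseline rates cannot align different descriptions.

After excluding odorless presentations, we will compute each resident's selection proportions for every blend. Within that resident's data, we will calculate Euclidean distances between these profiles for the 36 distinct blend pairs, excluding self-comparisons. We will then obtain Pearson's r between every two residents' distances and report the mean. Description-level correlations will be a secondary outcome reflecting common word choice.

Confidence intervals will come from jackknifing residents, and chance levels from permuting blend labels within residents. We will inspect the distance matrices and repeat the analysis inside any clusters, since one conspicuous boundary can produce high agreement alone.

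Conclusions will concern the relative similarity of blends only. Because supporting evidence for this approach is limited, a final visit will collect direct ratings of how different the blends smell for comparison.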